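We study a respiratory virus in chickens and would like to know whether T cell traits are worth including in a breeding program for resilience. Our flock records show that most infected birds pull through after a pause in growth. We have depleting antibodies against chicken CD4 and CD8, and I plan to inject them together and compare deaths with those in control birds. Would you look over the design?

Survival need not fall steadily as more T cell subsets are removed. Because subsets can restrain each other, losing one can be deadlier than losing both. Mouse findings on this are mixed, so establish the pattern in your birds directly. Randomize them at the outset to isotype, anti-CD4, anti-CD8 or both, with enough birds to detect effects of either antibody alone. Test each against control by log-rank at 0.05/3, and make corrected comparisons of double with single treatments. Before rejecting T cell traits, sustain depletion and examine daily growth and tissue virus around week three.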